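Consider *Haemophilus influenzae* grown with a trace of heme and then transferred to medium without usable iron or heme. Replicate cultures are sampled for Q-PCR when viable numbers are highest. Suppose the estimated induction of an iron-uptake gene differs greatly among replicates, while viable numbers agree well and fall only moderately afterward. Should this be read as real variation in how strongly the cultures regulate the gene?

Start from how the number is made. Assuming efficient amplification, induction is 2^(−ΔΔCt), where ΔΔCt is the target-minus-reference Ct in starved cells less that in replete cells. An error of one cycle thus doubles or halves the answer, and the calculation presumes dependable RNA. Viable numbers appear nowhere in it. They measure recovery on agar and can peak while cells are stalled or dying.

In some strains, a low-heme seed gives RNA yields too erratic for Q-PCR by that peak, even when the subsequent fall is small. The fall is therefore a reason to inspect the earlier RNA, though it doesn't prove that RNA is bad.

Compare yields and spike-in recovery across replicates. If recovery varies, correct the extraction or increase the input. If recovery is steady and yields are erratic, repeat with 2 μg/ml heme in the seed, which restores viability and consistent transcript data in sensitive strains. Keep plating every 30 minutes for at least 40 minutes beyond the last sample. Until those checks pass, do not interpret the spread as biological regulation.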